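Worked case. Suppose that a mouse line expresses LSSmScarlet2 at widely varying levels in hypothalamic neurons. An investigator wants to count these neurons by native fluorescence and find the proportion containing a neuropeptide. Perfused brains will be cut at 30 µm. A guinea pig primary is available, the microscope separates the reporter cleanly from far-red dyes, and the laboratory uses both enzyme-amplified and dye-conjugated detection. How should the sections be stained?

Spectral overlap, the first concern in most double labelling, is dealt with by the microscope's clean separation. The choice turns on something else: one label is made by the tissue and must last through all the steps that create the other. Each detection method has its own supporting treatments, and any of them may inactivate a protein that it was never aimed at. Tolerance of one harsh condition does not predict tolerance of another.

Enzyme amplification with HRP ordinarily starts by inactivating tissue peroxidase with hydrogen peroxide. Since expression varies in these neurons, partial quenching would remove the dim ones first, and the proportion would describe only strong expressers. Total quenching would leave no proportion to calculate.

It is a known property of the LSSmScarlet proteins that even 0.3% peroxide, applied for 15 minutes at room temperature, can abolish their fluorescence. Variants resistant to acid and denaturants are affected too. The staining should therefore be designed to need no such block.

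Wash the sections three times for 5 minutes in PBS, and incubate for an hour in 5% normal serum with 0.3% Triton X-100. Apply the primary, followed by a far-red anti-guinea pig secondary. Before processing the series, record the same cells before and after this procedure at identical settings, together with a section held in buffer. Calculate retention as the final background-subtracted intensity divided by the initial value, and confirm that the number of detectable neurons has not fallen.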